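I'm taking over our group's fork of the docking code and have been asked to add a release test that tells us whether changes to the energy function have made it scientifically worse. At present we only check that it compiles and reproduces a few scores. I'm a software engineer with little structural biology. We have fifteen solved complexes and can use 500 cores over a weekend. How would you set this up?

I'd build a redocking benchmark: separate each solved complex, let the code reassemble it, and check that poses close to the known answer (the native) get the lowest energies. Compare each candidate with the last release by ranking, because raw scores can legitimately change.

1. Freeze the inputs. Have a structural biologist check the chains, missing pieces and which assembly is the real one. Repack side chains with the partners apart so that they don't give the answer away.
2. For each complex, run about 10,000 random starts and 1,000 starts near the native, with identical refinement. You have roughly 24,000 core-hours, so at one minute per pose a full pass costs 2,750. Time a small batch first.
3. Add replica-exchange docking (available in RosettaScripts), which uses hot and cold simulations to escape local minima. Random starts explore only nearby poses, so a faulty function can pass because its best wrong answers were never found. Run four independent simulations per complex and identically refine about 36,000 poses, costing another 9,000 core-hours plus the search. Mark a native win inconclusive unless the partners repeatedly bind and unbind and the runs populate the same regions.
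4. Generate fresh poses for every candidate. Rescoring saved ones makes a useful quick check per commit, but misses new wrong answers that a changed function creates.
5. Measure correctness with DockQ, an open-source tool that scores similarity to the native from 0 to 1. Above 0.23 is acceptable and above 0.49 is medium quality.
6. Record how many complexes have an acceptable pose ranked first, and in the top ten clusters, among the random starts. Also record the gap between the best correct and best wrong energies across all runs, including replica exchange, divided by the score spread.
7. Run the current release five times with different seeds to measure noise, allowing a few weekends. As a starting rule, block a release if two reliably solved complexes fail or the average gap worsens beyond that noise, and review any single loss.
8. Confirm that the test fails when you sabotage the function, for example by switching off solvation.

Have the report plot energy against distance from the native (interface RMSD), old beside new. A healthy plot funnels down towards zero distance. Wrong poses beating near-native ones indicate an energy problem, whereas good poses that score best but aren't found from random starts indicate a search problem, which may also hide better-scoring wrong poses.

Some complexes will fail already, which is normal. Fifteen will catch only substantial regressions, so add cases from Docking Benchmark 5.5 if you need more sensitivity or people start tuning against yours.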